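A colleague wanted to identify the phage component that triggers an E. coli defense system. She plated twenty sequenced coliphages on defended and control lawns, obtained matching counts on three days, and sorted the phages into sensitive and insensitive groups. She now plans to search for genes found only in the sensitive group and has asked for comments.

The search could discard the real trigger, because "insensitive" phages may be inhibited yet still form plaques. Matching repeats cannot exclude this.

She should first grow all twenty in matched defended and control broths, starting near 0.005 phage per cell, with three biological replicates. She should harvest while control titers are rising and at least a hundred times input, remove cells, and count on defense-free lawns. Any phage with reproducibly lower defended yield joins the sensitive group. How often plates miss defense is unknown, so every phage needs checking.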